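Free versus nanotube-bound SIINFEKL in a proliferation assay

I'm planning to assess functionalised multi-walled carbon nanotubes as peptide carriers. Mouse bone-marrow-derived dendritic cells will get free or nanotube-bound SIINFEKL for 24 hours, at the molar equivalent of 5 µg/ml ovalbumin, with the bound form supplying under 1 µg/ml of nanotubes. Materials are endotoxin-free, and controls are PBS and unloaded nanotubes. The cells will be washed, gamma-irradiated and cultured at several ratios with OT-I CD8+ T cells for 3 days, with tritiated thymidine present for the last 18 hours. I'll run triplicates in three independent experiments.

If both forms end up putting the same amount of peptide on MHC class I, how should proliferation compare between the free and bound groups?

I start with what the counts represent, which is thymidine incorporated into DNA during the last 18 hours. The irradiated dendritic cells should contribute very little, so this is essentially OT-I cells in S phase, responding to SIINFEKL on H-2Kb and to whatever costimulation accompanies it. If the nanotubes offered no advantage at all, I would still see strong proliferation in both peptide groups, because free SIINFEKL loads surface class I directly.

Could the nanotubes add a signal by activating the dendritic cells? To separate the groups, they would have to change costimulation substantially. At under 1 µg/ml, functionalised and free of endotoxin, that seems unlikely, and OT-I cells seeing their high-affinity peptide are not very dependent on extra help. Unloaded nanotubes wouldn't fully exclude it, since there is no antigen in that control, but I have little reason to expect it. The low dose and the wash also make toxicity, thymidine adsorption or scintillation quenching too small to matter.

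Then I consider the dose. Ovalbumin is about 45 kDa, so 5 µg/ml corresponds to roughly 110 nM peptide, far above what OT-I cells need. The response may well be near its plateau, particularly at high dendritic cell numbers. That could hide a real difference in delivery, including a longer-lasting supply from internalised nanotubes, but it wouldn't create a difference when presentation is equal.

So I expect about the same proliferation with free and bound SIINFEKL at each ratio. Both should lie well above PBS and unloaded nanotubes, and rise with dendritic cell number until they level off. If I later wanted to rank the two forms for delivery efficiency, I would titrate the peptide down into the picomolar range.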